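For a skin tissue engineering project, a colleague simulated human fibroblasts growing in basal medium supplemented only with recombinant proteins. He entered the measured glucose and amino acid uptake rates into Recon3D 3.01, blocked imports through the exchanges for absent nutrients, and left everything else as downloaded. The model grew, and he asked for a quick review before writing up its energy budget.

The telling detail is growth without any supplied lipid. This version cannot synthesise its generic acyl groups, so a default triglyceride sink is providing them, together with spurious energy. He should close sinks and demands, then add cytosolic stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, with equal shares assumed. Rtotal-CoA must also interconvert with Rtotal2-CoA and Rtotal3-CoA. Before recalculating, he should verify that every donor is producible (linoleoyl-CoA will not serve), that growth returns, and that nothing generates ATP or carbon once uptake is closed.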